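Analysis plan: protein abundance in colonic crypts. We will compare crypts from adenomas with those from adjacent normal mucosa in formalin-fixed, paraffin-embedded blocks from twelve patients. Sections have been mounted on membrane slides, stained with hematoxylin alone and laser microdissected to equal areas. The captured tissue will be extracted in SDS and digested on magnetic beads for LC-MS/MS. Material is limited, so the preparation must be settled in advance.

The order of preparation depends on the stain. In tissue stained with both hematoxylin and eosin, reducing and alkylating in the lysate can cost up to 80% of the peptide yield, probably because of eosin. Such samples need their proteins washed on SP3 beads first. Our sections received no eosin, and nuclear staining alone does not cause this loss. We will therefore keep the usual order: reduce with DTT and alkylate with iodoacetamide in the lysate, bind and wash the proteins on beads, and digest with trypsin.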